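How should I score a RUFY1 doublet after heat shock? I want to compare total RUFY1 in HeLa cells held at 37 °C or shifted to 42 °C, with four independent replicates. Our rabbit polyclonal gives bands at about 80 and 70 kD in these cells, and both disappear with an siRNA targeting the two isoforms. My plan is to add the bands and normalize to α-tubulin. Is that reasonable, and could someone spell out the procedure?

Best answer: Yes, add them. The time to exclude a lower RUFY1 band is when it comes mainly from something else. That happens with Santa Cruz sc-398740 in HeLa lysates, where the 70 kD band survives knockdown and only the 80 kD band is quantified, as long-isoform RUFY1. You have a different antibody, and both of its bands vanish when RUFY1 is silenced in the very cells you're studying. They can be read as the long and short isoforms.

The procedure is an ordinary western.

1. Harvest the heated and control dishes into RIPA containing protease inhibitors, and leave the lysates on ice for 30 minutes.
2. Clear them for 10 minutes at 16,000 × g and determine the protein concentrations.
3. Separate equal amounts of protein by SDS-PAGE, with each heated sample on the same gel as its control.
4. Transfer to PVDF, then block in 10% skim milk overnight.
5. Incubate with your polyclonal for 2 hours at room temperature in PBS with 0.05% Tween 20, and wash.
6. Incubate with anti-rabbit HRP secondary for 1 hour under the same conditions, and wash again.
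7. Develop by ECL and capture an unsaturated image. Detect α-tubulin with the appropriate antibodies.
8. Integrate the two RUFY1 bands and the tubulin band, subtracting local background from each.

Expect the lower band to be the fainter one, since HeLa cells contain less short isoform than long. It still belongs in the sum, because omitting it would discard part of the protein you want to measure.

For each lane, calculate (80 kD signal + 70 kD signal)/α-tubulin signal. Divide each 42 °C value by its paired 37 °C value, and present the four ratios as the fold change in total RUFY1.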